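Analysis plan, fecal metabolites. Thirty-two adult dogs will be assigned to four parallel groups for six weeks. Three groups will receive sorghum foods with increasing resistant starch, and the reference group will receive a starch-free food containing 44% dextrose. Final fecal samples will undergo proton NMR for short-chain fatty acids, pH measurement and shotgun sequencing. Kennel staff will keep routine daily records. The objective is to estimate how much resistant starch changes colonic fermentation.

A direct contrast with the reference could mistake illness for a starch benefit. This much dextrose can cause diarrhea, probably osmotic, with raised pH, depleted fatty acids and shifted microbiota. We will therefore review stool scores and fecal dry matter by group first. Findings vary between laboratories, so our own records will decide tolerance. If reference dogs have diarrhea, we will report it as the likely cause of their differences and estimate starch effects only among tolerated foods. At low levels, even quadrupling resistant starch may barely alter total acids or microbiota.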